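The protein TetR, used to anchor candidate gene activators to DNA, can switch on a reporter unaided in rodent malaria parasites, by an unknown mechanism. Releasing the whole fusion with a drug therefore exaggerates the activator's contribution.

Similarly, a sugar added to induce a replacement gene can itself correct a bacterial mutant's defect, probably by a metabolic bypass in galactose's case. Comparing induced with uninduced cells then flatters the gene. Both controls remove two things and credit one.

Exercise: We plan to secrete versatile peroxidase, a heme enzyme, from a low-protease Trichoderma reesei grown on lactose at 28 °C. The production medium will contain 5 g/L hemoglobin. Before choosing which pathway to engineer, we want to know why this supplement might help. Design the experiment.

Solution: Heme takes the place of the activator or gene, and globin that of the anchor or sugar. Omitting hemoglobin removes both, so heme supply could wrongly become the engineering target. Unlike TetR alone, a convenient substitute protein may not behave like the carrier.

For manganese peroxidase in Aspergillus niger, even the protease-reduced ΔprtT strain, soy or milk can reproduce hemoglobin's gain while hemin fails. Albumin reproduces little, misleadingly favouring heme. Evidence across laboratories is mixed, and Trichoderma needs its own test. Compare hemoglobin with 5 g/L soy protein, 7.5 g/L skim milk, fresh hemin and no supplement over four days. Pursue heme only if hemin helps, alone or on top of protein.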